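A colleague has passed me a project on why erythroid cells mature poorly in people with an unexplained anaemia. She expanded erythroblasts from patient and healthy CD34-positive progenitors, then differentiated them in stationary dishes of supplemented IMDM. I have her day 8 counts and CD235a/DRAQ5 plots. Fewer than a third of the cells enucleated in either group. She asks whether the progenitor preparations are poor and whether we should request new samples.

I cannot blame the preparations while they have only been tested in IMDM. Healthy erythroblasts can perform this modestly in that base at day 8. It supplies nutrients and salts at concentrations unlike those in circulation, and even a tenth part plasma does not overcome the limitation. Replacement samples would meet the same conditions.

The useful experiment is to move half of each culture into human plasma-like medium (HPLM), where healthy cells should be more numerous and about twice as likely to have lost their nuclei by then.

First, I need at least three healthy donors alongside the patients, with every sample represented in both bases. Density, supplements and feeding must match.

Second, I will make each base up with holo-transferrin at 500 µg/mL, erythropoietin at 3 U/mL and human serum at a full 2%, leaving out insulin and heparin. Heparin, at 4 U/mL, is only needed if we use plasma. Serum chiefly provides cholesterol, so a serum-free version would need a replacement such as low-density lipoprotein at 10 µg/mL.

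Third, I will feed on days 3 and 6, providing erythropoietin for at least the first three days and maintaining serum and transferrin through day 6.

Fourth, I will harvest on day 8, gate CD235a-positive cells lacking DRAQ5 signal, and check their appearance on cytospins. Viable counts must omit free nuclei, which measure under about 7 µm.

Finally, I will compare paired yields, calculated as viable cells × enucleated fraction ÷ erythroblasts seeded. If the controls improve in HPLM, the base was holding them back, and I can compare patients with controls there. If they stay low in both, preparation quality deserves investigation.

HPLM works for CD34-derived erythroblasts, but the evidence for its advantage is narrow, and I cannot assume these patients will respond. Today I will tell her that her figures describe eight days in IMDM, which probably limited them.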